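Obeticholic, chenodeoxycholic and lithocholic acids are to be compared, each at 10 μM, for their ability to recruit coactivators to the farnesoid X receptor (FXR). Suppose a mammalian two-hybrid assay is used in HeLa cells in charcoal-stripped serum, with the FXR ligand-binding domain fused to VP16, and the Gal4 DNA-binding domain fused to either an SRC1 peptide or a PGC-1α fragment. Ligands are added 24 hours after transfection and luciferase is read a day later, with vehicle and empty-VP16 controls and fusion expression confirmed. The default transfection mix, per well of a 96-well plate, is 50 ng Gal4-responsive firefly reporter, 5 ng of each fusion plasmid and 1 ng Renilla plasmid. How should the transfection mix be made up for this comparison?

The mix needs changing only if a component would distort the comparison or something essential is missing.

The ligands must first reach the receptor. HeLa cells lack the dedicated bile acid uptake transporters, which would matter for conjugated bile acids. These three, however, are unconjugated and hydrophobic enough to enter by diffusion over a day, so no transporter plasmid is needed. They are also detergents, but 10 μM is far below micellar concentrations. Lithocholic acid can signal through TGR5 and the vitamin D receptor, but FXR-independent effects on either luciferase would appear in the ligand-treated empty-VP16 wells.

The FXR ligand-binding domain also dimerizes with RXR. The default raises the amount of FXR while leaving that partner at whatever level HeLa cells provide, so it matters whether unpaired FXR recruits efficiently. Gal4 removes the need for RXR at the DNA, but cannot replace any influence of dimerization on the coactivator groove. The planned controls detect spurious signal and would not explain a missing one. A flat well could thus mean either an ineffective bile acid or an incomplete receptor complex.

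Which applies is an empirical matter that the design cannot reveal. The experimental evidence on this assay, though slight, indicates that omitting RXR can conceal PGC-1α recruitment even by obeticholic acid, along with SRC1 recruitment by the two weaker acids. Stabilization of FXR's active form is a plausible but unproven reason.

Each well should accordingly receive 50 ng firefly reporter, 5 ng of each fusion plasmid, 1 ng Renilla plasmid and roughly 5 ng of a plasmid expressing RXRα without Gal4 or VP16 attached. The first plate should test both coactivators with and without RXR at equal total DNA, to verify that it uncovers responses here. The same RXR amount should then be used for every ligand and control.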